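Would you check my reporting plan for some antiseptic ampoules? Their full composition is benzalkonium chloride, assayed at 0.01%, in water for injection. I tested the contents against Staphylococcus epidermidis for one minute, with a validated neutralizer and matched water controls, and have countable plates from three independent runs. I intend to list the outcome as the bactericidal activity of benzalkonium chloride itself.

Go ahead as planned. A finished product can understate a cationic antiseptic when an excipient, such as an anionic preservative, inhibits it, and then you would need to test the active separately. Your ampoules hold only the active and water, so that extra experiment would repeat the one you have done.

Work out log10(control count / treated count) for each run, and give the mean and spread. List it under benzalkonium chloride, together with the strain, test medium, concentration during exposure and one-minute contact time.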